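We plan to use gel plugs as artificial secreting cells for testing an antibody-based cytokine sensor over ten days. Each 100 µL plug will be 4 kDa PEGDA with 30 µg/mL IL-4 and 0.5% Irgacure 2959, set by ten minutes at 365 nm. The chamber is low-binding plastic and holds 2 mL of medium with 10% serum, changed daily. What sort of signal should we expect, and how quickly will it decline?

Most people would fear losing cytokine to the chamber walls, but serum and low-binding plastic should keep that small. My attention goes to an earlier moment, when a tiny quantity of analyte shares a solution with a running polymerisation. Short-lived reactive species can disable a certain amount of any bystander. With milligrams present you might never notice, whereas with micrograms there may be nothing left to measure.

Each plug holds 3 µg of IL-4, and it is natural to predict a large early burst. In fact you should expect less than 2%, or under 60 ng, to appear over the whole run. Radicals probably damage the protein or link it to the polymer, although that is unproven. A faint trace could then lead you to reject a perfectly good sensor. Testing the plugs with concentrated lysozyme would reinforce the error, because it releases fully.

For a dependable source, make the plugs empty and fill them afterwards. Cure 10% PEGDA with 5% 3-sulfopropyl acrylate, which supplies negative sites for IL-4 to cling to. Wash for five days in PBS at 37 °C, sterilise, and rinse three times. Load each in 500 µL of 2 µg/mL IL-4 for a day at 37 °C. Such gels give a declining output in the ng/mL range for weeks. The level depends on your medium changes, so run an ELISA on each day's collection and judge the sensor against that.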